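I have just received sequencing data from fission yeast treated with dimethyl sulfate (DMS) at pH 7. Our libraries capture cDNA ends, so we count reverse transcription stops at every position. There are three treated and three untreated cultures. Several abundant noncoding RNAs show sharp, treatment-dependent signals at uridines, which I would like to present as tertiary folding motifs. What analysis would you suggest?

Hold off on the motifs until you have tested for pseudouridine. Your reads report it as U, yet it appears to react with DMS more readily, so modification could explain these signals without any special fold. Other groups have had mixed results and the evidence is slim, which makes your own check essential.

First, list U and G stops enriched across replicates and publish them as a separate track. Give the folding program only A and C values. Look up the listed uridines in modification annotations.

Next, map them with the carbodiimide CMCT. Give about 30 micrograms of RNA from untreated cultures 10 minutes at 37 °C with 0.17 M CMCT in denaturing urea-bicine-EDTA near pH 9. Precipitate, and follow with four hours at 37 °C in 50 mM sodium carbonate and 2 mM EDTA at pH 10.4, leaving adducts on pseudouridine. Compare primer extension stops with and without CMCT, skipping strong natural stops.

Agreement between assays points to exposed pseudouridine, while CMCT signal alone suggests shielded pseudouridine. Scorable sites with DMS signal alone are your candidates for unusual environments.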